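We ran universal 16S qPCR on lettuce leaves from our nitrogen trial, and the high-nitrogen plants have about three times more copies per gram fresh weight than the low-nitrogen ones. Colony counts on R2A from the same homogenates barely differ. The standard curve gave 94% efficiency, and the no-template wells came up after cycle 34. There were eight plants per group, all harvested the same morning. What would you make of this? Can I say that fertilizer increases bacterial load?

Not yet. Universal 16S primers also amplify chloroplast and mitochondrial DNA, and I'd consider these explanations in order.

1. High-nitrogen leaves probably contain more chloroplast DNA per gram, which fits the flat colony counts. Rerun the extracts with chloroplast-excluding primers such as 799F with 1115R, checking for mitochondrial products by melt curve and gel. Exclusion varies between tissues, so sequence a few products too, since chloroplast and bacterial bands are similar in size.
2. Extraction yield or inhibition could differ between groups, which your standard curve wouldn't reveal. A tenfold dilution should add about 3.5 cycles; if it adds clearly fewer, use diluted template.
3. Bacteria that don't grow on R2A may really have increased, which becomes credible if the difference survives those checks.

If it's still ambiguous, sequence the original amplicons to estimate the plant fraction. For now, report that culturable counts were similar.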